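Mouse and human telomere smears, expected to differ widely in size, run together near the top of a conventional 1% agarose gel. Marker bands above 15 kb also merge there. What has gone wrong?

You've most likely reached the gel's resolution limit. In 1% agarose under a constant field, fragments above roughly 15 to 20 kb migrate together. The merging marker bands point to the gel, so your samples could still differ greatly in length.

- Pulsed-field electrophoresis is the best fix. Start with 1% agarose in 0.5× TBE at 6 V/cm and 14°C, with switch times of 1 to 6 seconds for about 15 hours. Use markers spanning roughly 2 to 200 kb.
- Without that equipment, try a long 0.5% gel at 1 to 2 V/cm for 20 to 24 hours. This suits most human samples, but long mouse telomeres will still compress.
- For a relative comparison, Q-FISH or flow-FISH avoids gels altogether if you have cells.

For the rerun, prepare mouse DNA in agarose plugs or handle it with wide-bore tips to avoid shearing, and depurinate before blotting so that large fragments transfer.

Most human telomere smears fall around 5 to 15 kb. If yours stays at the top once the markers separate, check digestion: after HinfI and RsaI, the stained bulk DNA should lie mostly below 2 kb.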